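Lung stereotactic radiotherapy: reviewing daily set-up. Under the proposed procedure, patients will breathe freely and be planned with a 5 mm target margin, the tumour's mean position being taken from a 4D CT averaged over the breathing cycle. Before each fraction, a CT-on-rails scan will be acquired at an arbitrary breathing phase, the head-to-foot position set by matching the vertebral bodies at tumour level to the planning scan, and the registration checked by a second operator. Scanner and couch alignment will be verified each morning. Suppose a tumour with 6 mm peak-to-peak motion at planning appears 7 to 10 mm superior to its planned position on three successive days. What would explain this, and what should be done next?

An arbitrary-phase scan can catch the tumour away from its mean, but 6 mm peak-to-peak motion allows only about 3 mm of displacement. Reaching 7 to 10 mm would require much deeper breathing, sampled on the same side three times. Matching the wrong vertebra is also unlikely, since that would give an error of roughly 20 mm and would have to escape repeated review.

The step that the checks cannot see is the assumption that the tumour's mean position stays fixed relative to the spine. Changed lung volume, diaphragm position, atelectasis or unrepresentative breathing at planning can shift it while machine alignment and bony registration remain perfect. Even after allowing 3 mm for phase, at least 4 to 7 mm remains, consuming or exceeding the margin.

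The likeliest explanation is a systematic baseline shift, and continued vertebral matching risks underdosing the tumour's superior edge. Before another fraction, the 4D CT should be repeated to establish the current mean position and excursion and to look for anatomical change. Set-up should then follow the tumour's mean position on 4D or time-averaged imaging, with cord and other organ doses rechecked and replanning if needed. Coverage in any fractions already delivered should also be reviewed.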